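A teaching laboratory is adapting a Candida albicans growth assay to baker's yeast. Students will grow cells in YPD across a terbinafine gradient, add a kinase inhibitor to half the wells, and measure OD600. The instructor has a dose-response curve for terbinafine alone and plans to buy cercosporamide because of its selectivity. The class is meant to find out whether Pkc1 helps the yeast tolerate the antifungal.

The detail that matters is the pairing of cercosporamide with terbinafine. To see why, consider what produces each reading.

Write blank-corrected growth as G(d,i) = U × H(i) × R(d,i), where d is antifungal dose and i is inhibitor dose. U is untreated growth, H is the fraction left by the inhibitor alone, and R is the fraction of that remaining under the antifungal. Dividing by the matching antifungal-free control cancels U and H, giving R(d,i) = G(d,i)/G(0,i).

Blocking a protective kinase lowers R. Any interference with the antifungal raises R, and normalization cannot separate the two. An unchanged curve can therefore conceal real dependence on Pkc1.

In C. albicans, cercosporamide can miss this dependence with terbinafine and reportedly protects hypersensitive mutants, although it enhances other ergosterol-pathway drugs. Staurosporine reveals the effect. The direct evidence is narrow, and inactivation between the compounds is unproven, so dose and compatibility need rechecking in baker's yeast. The procedure follows from this reasoning.

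1. Start with staurosporine as the partner for terbinafine.
2. Keep H near one. Titrate the inhibitor alone in twofold steps from about 5 to 1,000 ng/mL, and take the highest dose preserving about 90% of growth.
3. Run the terbinafine gradient with and without that dose, including concentrations that alone inhibit by less than half. Read OD600 after 48 hours at 30°C.
4. Calculate R and compare MIC80 values, the lowest concentrations at which R is 0.2 or less.
5. Before believing a negative, confirm that the inhibitor enhances a known partner such as micafungin. This establishes activity only.
6. Check compatibility separately. Better growth with the inhibitor at inhibitory terbinafine doses signals antagonism. Rescue of a hypersensitive strain makes a negative uninformative and calls for another inhibitor.

A lower MIC80 supports Pkc1 involvement, but staurosporine inhibits many kinases, so firm attribution requires genetics.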